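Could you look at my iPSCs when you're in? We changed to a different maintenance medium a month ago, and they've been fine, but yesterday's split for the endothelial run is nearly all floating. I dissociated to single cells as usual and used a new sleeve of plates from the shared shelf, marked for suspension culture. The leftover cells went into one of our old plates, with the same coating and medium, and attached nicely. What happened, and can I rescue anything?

It's almost certainly the plates. Suspension plates lack the tissue culture treatment that most coating protocols rely on, and ultra-low attachment versions actively repel protein, so your cells probably had little matrix to grip. Your leftovers were the ideal control: the same cells, dissociation, coating and medium worked on the old plastic, which clears the medium change.

The attached plate is your best rescue, so feed it as usual and protect it. The floaters are worth a try today if they have formed bright, smooth aggregates, but single iPSCs that have spent a day unattached are mostly dead. A quick look and a trypan blue check on a small sample will tell you which you have.

If there are live clumps, coat a tissue culture treated plate, allowing about an hour for Matrigel or vitronectin. Collect the medium with a wide-bore pipette and let the clumps settle for five to ten minutes, or spin at about 100 g for three minutes. Resuspend gently, without dissociating again, in maintenance medium with 10 µM Y-27632, and pool them into fewer wells. Remove the inhibitor tomorrow if they have attached. If nothing has stuck by then, discard them.

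I wouldn't use rescued cells for this endothelial run, because starting density matters and aggregates can begin differentiating. Grow the healthy plate to 70 to 80% confluence, probably three to five days depending on how few went in, and reseed from that, keeping a well back for maintenance. If it is too sparse to supply both, give it one more passage or thaw a vial. You should lose about a week at most.

Before the next split, check that the sleeve says tissue culture treated, and label the suspension ones clearly, since they look nearly identical. Some vitronectin formulations are meant for untreated plastic, so check the coating's sheet if you ever switch, but for now stay with the plate type that worked.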